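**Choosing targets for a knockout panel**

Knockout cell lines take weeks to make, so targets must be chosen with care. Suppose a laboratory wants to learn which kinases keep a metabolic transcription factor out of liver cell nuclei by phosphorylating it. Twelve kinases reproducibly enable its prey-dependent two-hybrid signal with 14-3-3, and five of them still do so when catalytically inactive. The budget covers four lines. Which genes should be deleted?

The prey is 14-3-3, which binds many kinases. Any of those five might therefore fasten it to the factor, sustaining the yeast signal while obscuring genuine phosphorylation. Choosing only among the other seven could omit the key regulator.

Leave the five unclassified, and first express all twelve with the factor in mammalian cells, beside equally expressed inactive versions and vector controls. Measure phosphorylation per unit of factor and prey binding relative to input. Draw the knockout targets from kinases that reproducibly increase both only when active.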